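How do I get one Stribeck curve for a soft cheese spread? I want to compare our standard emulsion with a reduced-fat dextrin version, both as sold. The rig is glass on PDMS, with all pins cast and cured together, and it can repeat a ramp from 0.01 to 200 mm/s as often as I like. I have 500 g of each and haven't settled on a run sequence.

Best answer: People usually warn about PDMS stiffness varying between castings, but your pins all come from one.

The catch is in "as often as I like". Repetition improves an estimate only while the thing being measured stays put. When the instrument rearranges it, more repeats just give you a more precise description of the rearranged version.

Your ramp probably squeezes fat droplets together into a film that stays in the contact. Friction tends to drop on later ramps, typically less for dextrin-rich spreads than for full-fat ones, so part of your apparent recipe effect would come from unequal damage.

Spend that 500 g on fresh aliquots, and make the mean of their first sweeps your curve. Give each the same rest, with no warm-up sliding, then run three ascending ramps. Look at individual first sweeps before smoothing: a local dip, perhaps near 0.3–0.5 mm/s, may mark coalescence, and even that sweep may describe altered material beyond it. Keep separate averages for ramps two and three. A small fall in the peak, an unchanged width and no dip suggest a shear-stable spread.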